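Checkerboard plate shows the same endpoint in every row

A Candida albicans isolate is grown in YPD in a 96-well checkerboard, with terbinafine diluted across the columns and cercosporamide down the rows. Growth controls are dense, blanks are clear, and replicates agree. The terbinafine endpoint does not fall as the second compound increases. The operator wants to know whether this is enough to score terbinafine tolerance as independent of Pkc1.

Do not score it yet. The likely cause is the pairing of compounds. Cercosporamide can fail to enhance terbinafine even though genetically impairing Pkc1 makes C. albicans hypersensitive to the drug. It reportedly protects hypersensitive mutants as well. The compounds may inactivate each other, although this is unproven, and adding more dose combinations cannot be trusted to solve the problem.

1. Replace cercosporamide with staurosporine. This is the essential correction. Cercosporamide remains suitable with fluconazole, fenpropimorph and micafungin, but each partner drug needs its own compatibility check.
2. Test staurosporine alone in twofold steps from about 5 to 1,000 ng/mL. Find the highest concentration that allows about 90% of normal growth. Do not borrow a dose from a fluconazole protocol, which may be around ten times what you need.
3. Rebuild the checkerboard with rows bracketing that concentration. Include an inhibitor-free row, a terbinafine-free column, and terbinafine levels that alone reduce growth by less than half.
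4. Incubate for 48 hours at 30°C and measure OD600.
5. Calculate relative growth as (well − blank) / (terbinafine-free well in the same row − blank). Each row's MIC80 is the lowest terbinafine concentration giving 0.20 or less. Compare the row at your chosen dose with the inhibitor-free row.
6. Inspect the columns where terbinafine is inhibitory, on both the old and new plates. Better growth with inhibitor signals antagonism. Direct evidence comparing these inhibitors is thin, so this check matters for your isolate.
7. If the endpoint still does not move, verify that the inhibitor enhances micafungin. That establishes activity only. Also test a terbinafine-hypersensitive strain if one is available, and change inhibitors if it is rescued.

Report a lower MIC80 as support for Pkc1 involvement. Staurosporine acts on many kinases, so firm attribution requires a genetic test.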